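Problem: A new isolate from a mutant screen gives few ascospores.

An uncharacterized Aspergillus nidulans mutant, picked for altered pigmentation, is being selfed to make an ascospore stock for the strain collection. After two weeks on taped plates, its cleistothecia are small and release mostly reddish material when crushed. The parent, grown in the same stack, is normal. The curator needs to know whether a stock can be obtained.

Regrow the isolate and its parent three ways: taped, unsealed at ordinary depth, and unsealed on 40–45 mL of agar per 9 cm dish. Include complete medium, leave room for free colony edges, and keep everything dark at 37 °C without an airtight outer container.

Do not omit the deep plates. Tighter sealing does not help every mutant, and removing the tape may not be enough. Strains deleted for hmbB are almost barren in the first two conditions but make some normal-sized cleistothecia in the third, probably because oxygen is only partly restricted. Wild type tolerates either closure and hides the difference.

Inspect separate plates after two, four and six weeks, watching for drying. Concentrate on the periphery, and crush large and miniature bodies separately. Confirm spores under the microscope. Plate 100,000 or more if available, and take 100 × colonies / spores plated as percentage viability. Choose the harvest by live yield, since hmbB spores become plentiful only at four to six weeks while their viability drops toward zero.

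Evidence is limited, so let the comparison decide. Strains lacking hmbA, for example, need sealing for normally distributed bodies and remain nearly barren.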